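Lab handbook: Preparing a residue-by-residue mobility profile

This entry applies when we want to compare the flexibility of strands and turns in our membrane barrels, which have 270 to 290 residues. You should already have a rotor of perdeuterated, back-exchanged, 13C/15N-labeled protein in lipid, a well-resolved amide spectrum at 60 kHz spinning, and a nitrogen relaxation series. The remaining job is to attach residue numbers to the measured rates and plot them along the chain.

1. Reserve time for the six standard CA, CO and CB 3Ds plus one complete linking pair. This decision matters most. The six group carbons through amide peaks, which overlap at this size, so automation may name only a quarter of the residues. One pair can roughly double the coverage available for your profile.

2. Acquire (H)CANH first, followed by brief trials of the longer experiments, to learn what the sample's sensitivity permits.

3. Given enough signal, collect 4D (H)COCANH and (H)(CO)CACONH, with nonuniform sampling if time is tight. They attach each amide to its own CO/CA pair and the preceding one, so each link uses two carbons known to belong together.

4. Otherwise, collect 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. These supply the preceding and following nitrogen shifts and so avoid carbon matching.

5. Define the experiments in the FLYA library. Use tolerances of 0.07 ppm for protons and 0.4 ppm for heteronuclei, ten runs, a population of 50 and 15,000 iterations. Keep shifts with at least 80% agreement. Count only stretches of two or more residues, each with at least two assigned backbone atoms, because isolated hits have little support.

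6. Repeat the calculation with subsets of the lists. When coverage levels off, continue by hand, since further spectra tend to repay little. This also tests the gains quoted above, which rest on narrow evidence and do not show either pair to be more efficient.

7. Inspect every automated stretch, preferably in the 4Ds. Agreement between runs does not prove correctness, and a wrong label puts motion in the wrong place.

8. Plot rates only for verified residues whose peaks are resolved in the relaxation series. Mark gaps as unknown, because added dimensions cannot restore signals lost to motion or incomplete back-exchange.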